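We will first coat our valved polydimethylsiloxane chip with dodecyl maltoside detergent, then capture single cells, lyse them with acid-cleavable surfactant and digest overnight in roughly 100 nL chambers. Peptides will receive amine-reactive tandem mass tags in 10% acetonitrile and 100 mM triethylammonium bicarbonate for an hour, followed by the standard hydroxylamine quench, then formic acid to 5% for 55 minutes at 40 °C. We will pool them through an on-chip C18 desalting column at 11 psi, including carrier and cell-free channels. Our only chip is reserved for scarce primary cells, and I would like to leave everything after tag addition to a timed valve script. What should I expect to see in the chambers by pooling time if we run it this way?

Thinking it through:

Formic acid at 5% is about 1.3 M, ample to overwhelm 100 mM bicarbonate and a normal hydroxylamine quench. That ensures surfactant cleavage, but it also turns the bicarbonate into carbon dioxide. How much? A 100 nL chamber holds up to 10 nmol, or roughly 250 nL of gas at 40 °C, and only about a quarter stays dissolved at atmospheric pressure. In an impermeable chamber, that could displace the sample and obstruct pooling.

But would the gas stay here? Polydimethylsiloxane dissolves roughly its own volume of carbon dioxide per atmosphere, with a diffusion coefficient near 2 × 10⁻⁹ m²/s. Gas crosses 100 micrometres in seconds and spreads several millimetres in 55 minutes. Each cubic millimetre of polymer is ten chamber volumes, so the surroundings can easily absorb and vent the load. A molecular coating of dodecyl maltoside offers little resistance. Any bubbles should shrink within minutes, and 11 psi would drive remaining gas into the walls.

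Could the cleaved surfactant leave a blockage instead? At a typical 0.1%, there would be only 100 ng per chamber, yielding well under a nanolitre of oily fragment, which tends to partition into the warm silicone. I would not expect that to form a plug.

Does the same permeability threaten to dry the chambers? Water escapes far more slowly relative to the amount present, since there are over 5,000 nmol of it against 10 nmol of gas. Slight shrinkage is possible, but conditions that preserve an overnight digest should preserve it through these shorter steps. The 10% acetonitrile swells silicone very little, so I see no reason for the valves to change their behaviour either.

Have I accounted for everything the acid meets? Excess hydroxylamine is still there, and on paper I would expect it simply to become a soluble salt. It took an experiment to show otherwise: this quench followed by formic acid can leave silicone channels bubbled and discoloured. My carbon dioxide estimate offers no reassurance about that, because the problem goes away with a different quencher while the buffer stays the same. Its chemistry is unresolved, and the observations behind it are few. The quench only needs to consume spare tag, though, which the amine in Tris can do.

Your current script is likely to give darkened chambers and bubbles that may obstruct pooling, although I cannot say how much peptide would be lost. Use about 50 mM Tris at pH 8 instead, with a full hour of shaking, followed by the planned acid step. I am fairly confident that will stay clear, but watch one blank run of the new script before committing the cells.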